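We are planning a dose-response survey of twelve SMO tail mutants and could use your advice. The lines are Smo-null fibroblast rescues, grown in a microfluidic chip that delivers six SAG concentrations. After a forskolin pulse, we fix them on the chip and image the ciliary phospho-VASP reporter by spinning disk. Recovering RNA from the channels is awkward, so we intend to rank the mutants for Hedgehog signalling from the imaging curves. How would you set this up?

Ciliary phospho-VASP reflects PKA activity in one compartment, and it can fall while Hedgehog target genes remain off. W622A/R632A/R633A is the example to remember, since it lowers the signal without inducing Gli1. Your ranking could therefore place a transcriptionally dead mutant near the top.

Grow every line in ordinary wells too, match the SAG doses and timing, and measure Gli1 mRNA there. Include null, wild-type and A635S cells in both formats. A635S is designed to make the pseudosubstrate a PKA substrate, and should weaken suppression without necessarily abolishing it. Match ciliary SMO levels, because excess protein might conceal a partial defect, and keep the forskolin response intermediate.

For each mutant, plot background-corrected phospho-VASP divided by GFP beside a separate Gli1 curve. Where they conflict, present both, and base any claim about transcription on Gli1. Lower SAG doses might uncover a suppression defect, but that is untested for the triple mutant.

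The evidence is limited and differs among labs, so begin with one chip carrying the three controls and the triple mutant.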